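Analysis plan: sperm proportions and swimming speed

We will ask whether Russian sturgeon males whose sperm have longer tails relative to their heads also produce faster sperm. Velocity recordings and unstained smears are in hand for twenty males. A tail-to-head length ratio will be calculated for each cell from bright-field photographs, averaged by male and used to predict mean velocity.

Measured head size in this species depends on the stain. Diff-Quik and plain eosin inflate heads, while shorter exposures leave tails indistinct, so ratios would be biased even with uniform processing.

We will therefore use Spermac, with 5 minutes of fixation, 15 minutes of drying at 37 °C, and 1 minute each in A, B and C, each followed by tap water. Because validation is limited, we will inspect the first air-dried slides for rounded heads and missing tail tips. Ratios will then come from about 30 cells per male at 1000×.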